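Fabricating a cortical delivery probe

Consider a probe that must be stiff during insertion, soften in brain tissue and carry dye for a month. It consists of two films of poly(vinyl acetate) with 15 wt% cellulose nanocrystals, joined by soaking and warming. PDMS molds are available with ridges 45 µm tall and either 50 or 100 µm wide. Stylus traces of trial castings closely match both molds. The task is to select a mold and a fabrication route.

The usual route is to cast, dry and peel, but its faithful grooves retain only about 25–50% of their depth once soaked and bonded. Hot embossing a flat film is no remedy, because it barely reproduces the ridges.

Instead, let casting form the grooves and pressing secure them. Dry the dimethylformamide dispersion on the mold under vacuum for a week at 60 °C. Before demolding, press film and mold together between PTFE sheets at 90 °C for one hour. Establish the lowest effective pressure with test pieces. The grooves start somewhat shallower but hold their shape, possibly because the film becomes denser.

Demold after cooling. The cover is likewise pressed on its casting slab. Both layers then spend a night in deionized water at 20 °C and are bonded at 50 °C for 15 minutes. Judge success from bonded cross-sections, and confirm that air escapes only from the outlet under water.

Select the 50 µm mold. At a wet modulus near 5 MPa, adhesion can close a 100 µm channel in tissue despite pressing. Long-term evidence is sparse, so check delivery throughout the month.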